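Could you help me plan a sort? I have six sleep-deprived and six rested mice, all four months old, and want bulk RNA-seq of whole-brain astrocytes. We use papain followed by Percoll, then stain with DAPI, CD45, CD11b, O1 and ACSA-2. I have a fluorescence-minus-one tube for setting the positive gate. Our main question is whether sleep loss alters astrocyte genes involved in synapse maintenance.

ACSA-2-positive events from adult brain comprise bright astrocytes and an intermediate population that carries neuronal and endothelial RNA. Your control tube cannot separate them, and your exclusion antibodies target neither contaminant. Poor neuron survival is no safeguard, since fragments lacking nuclei can be DAPI-negative. That matters especially for synaptic genes.

1. Select live singlets negative for CD45, CD11b and O1.
2. Draw one ACSA-2-high gate and one intermediate gate. View each on forward versus side scatter, and let their distinct patterns guide the dividing line.
3. With a spare mouse, run qPCR on unsorted, high-only and high-plus-intermediate material. Measure Aqp4 for astrocytes, Snap25 and Tubb3 for neurons, and Pecam1 for endothelium. Raise the boundary if contaminants remain poorly depleted. No general contamination percentage is established, so this pilot supplies your estimate.
4. Most importantly, collect only high events, using identical criteria in both groups and accepting that you may lose some dim astrocytes.
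5. After sequencing, inspect those markers in log2 transcripts per million. Expect very low neuronal and endothelial values.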